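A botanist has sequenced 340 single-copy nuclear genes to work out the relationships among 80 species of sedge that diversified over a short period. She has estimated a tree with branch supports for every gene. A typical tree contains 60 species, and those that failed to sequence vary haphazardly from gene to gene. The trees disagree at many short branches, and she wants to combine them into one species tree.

**1. What should she calculate first?**

She needs the fraction of species missing per gene, along with their distribution. Here 20 of 80, or 25%, are absent haphazardly.

**2. When would that change her method?**

Around 80% scattered absence, hybrid weighted ASTRAL can lose to unweighted ASTRAL-III. She would then run Asteroid and unweighted ASTER alongside ASTRAL-III, which itself can falter above 90%. Genes confined to clades would favor support-weighted ASTRID.

**3. What should she run?**

She should run hybrid weighted ASTRAL as usual. At 25%, discounting unreliable quartets generally improves accuracy.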